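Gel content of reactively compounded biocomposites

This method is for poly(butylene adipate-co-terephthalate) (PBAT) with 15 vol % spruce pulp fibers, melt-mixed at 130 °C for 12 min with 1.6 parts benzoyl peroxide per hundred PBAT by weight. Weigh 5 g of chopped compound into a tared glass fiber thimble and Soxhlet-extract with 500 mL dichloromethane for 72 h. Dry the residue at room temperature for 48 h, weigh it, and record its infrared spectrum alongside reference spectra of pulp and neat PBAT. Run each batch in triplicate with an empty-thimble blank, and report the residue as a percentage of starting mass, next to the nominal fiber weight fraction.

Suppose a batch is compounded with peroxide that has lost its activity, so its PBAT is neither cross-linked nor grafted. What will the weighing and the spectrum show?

Taking rough densities of 1.5 g/cm³ for fiber and 1.25 for PBAT, 15 vol % is about 17 to 18 wt %, so your 5 g contains around 0.87 g of fiber and 4.1 g of polymer.

The fibers could hold back unreacted PBAT and mimic gel, but adding five percentage points would take 0.25 g. Dichloromethane dissolves PBAT readily, the granules fall apart as it does, and 72 hours supplies on the order of a hundred or more fresh washes. Polymer in the lumens has ample time to diffuse out, and an adsorbed film should amount to only milligrams. Mixing at 130 °C for 12 minutes should produce negligible bonding by transesterification. Benzoic acid and similar peroxide breakdown products wash out too.

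Room-temperature drying removes the solvent but leaves the pulp holding roughly 5 to 8% water, which the empty glass thimble cannot correct for. That adds about one percentage point, slightly offset by lost extractives and fines. It would matter only if you were interpreting a very small excess as gel.

Expect a loose fibrous residue of roughly 17 to 19% of the starting mass, close to the nominal fiber fraction. Its spectrum should match pulp, with broad O–H absorption near 3340 cm⁻¹, strong C–O bands around 1030 to 1060 cm⁻¹ and some water near 1640 cm⁻¹. The PBAT carbonyl near 1715 cm⁻¹ and the band near 730 cm⁻¹ should be absent or faint, so the method will correctly reveal the failed batch.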